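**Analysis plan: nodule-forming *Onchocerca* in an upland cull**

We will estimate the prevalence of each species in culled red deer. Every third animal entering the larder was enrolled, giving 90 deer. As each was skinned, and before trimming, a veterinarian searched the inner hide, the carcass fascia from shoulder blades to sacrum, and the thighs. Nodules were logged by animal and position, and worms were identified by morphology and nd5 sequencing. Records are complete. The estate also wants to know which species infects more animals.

Skinning tends to divide these parasites, with *O. jakutensis* nodules adhering to the hide and *O. flexuosa* nodules remaining in the carcass fascia. This distorts species composition when only hides are inspected. Here, both surfaces of every deer were searched before trimming, so nodules could be found on whichever side they ended up. The standard analysis applies.

1. We will score a deer as positive for a species if that species was identified anywhere on the animal.
2. We will divide the positives for each species by 90 and give a 95% Wilson interval. Enrolment did not depend on visible nodules, so these proportions estimate the prevalence of detectable infection in the cull.
3. We will count deer carrying both species, either one alone, or neither. Because the observations are paired within animals, we will compare the two prevalences with an exact McNemar test.

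No additional sampling or adjustment for skinning is needed. If *O. flexuosa* is found in clearly fewer deer, we will report it as the less frequent of the two.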